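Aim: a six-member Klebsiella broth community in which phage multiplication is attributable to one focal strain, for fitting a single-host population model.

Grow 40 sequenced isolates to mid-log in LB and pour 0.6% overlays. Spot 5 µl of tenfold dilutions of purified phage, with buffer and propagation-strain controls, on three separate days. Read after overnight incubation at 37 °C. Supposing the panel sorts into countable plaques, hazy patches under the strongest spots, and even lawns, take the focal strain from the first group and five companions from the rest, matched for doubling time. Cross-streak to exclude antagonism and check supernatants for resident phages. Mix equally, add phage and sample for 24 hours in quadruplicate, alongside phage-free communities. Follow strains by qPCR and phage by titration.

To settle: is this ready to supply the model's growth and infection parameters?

Imagine we are a phage particle in the mixed flask. At the start, five of every six cells we meet are companions. The model needs us to multiply only in the focal strain, so what have the spots shown about those other encounters?

A plaque requires repeated, efficient rounds of infection before the lawn stops growing. A hazy patch under concentrated phage could mean capsule digestion or killing without progeny, but it could also mean productive infection too weak to form plaques. Even an undisturbed lawn can hide adsorption or a small susceptible subpopulation. In shaken broth, cells meet phage continually and may express their capsules differently. Once the focal strain bursts, companions face very high phage concentrations for hours, much like those under the strongest spots. They could then release progeny or soak up particles, and we would assign both effects to the focal strain. Repeating the spots on three days cannot separate these possibilities.

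Bacterial antagonism and resident phages could also distort the curves, but cross-streaks, supernatant checks and phage-free communities address those reasonably well. Matched doubling times will not prevent competition, though the phage-free flasks let us measure it.

Now consider a focal cell that has just lysed. Its DNA can remain in the broth and still amplify, so qPCR on whole culture could report a host that no longer exists. That would flatten the very decline we need for fitting.

I am fairly confident that the plan risks biased parameters as it stands, and I would make two changes. First, test each candidate companion alone in broth at starting and expected peak phage concentrations, following free phage over the first minutes and through 24 hours against cell-free and focal-strain controls. Keep only those showing neither amplification nor appreciable adsorption or killing. Second, remove extracellular DNA with DNase before extraction, so that qPCR more closely follows intact cells. With those in place, we can reasonably fit the single-host model.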